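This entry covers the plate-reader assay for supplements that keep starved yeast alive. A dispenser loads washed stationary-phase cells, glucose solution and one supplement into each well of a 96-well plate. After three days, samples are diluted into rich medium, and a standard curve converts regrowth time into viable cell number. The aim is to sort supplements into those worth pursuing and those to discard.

1. Run an unsupplemented plate at 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose, with culture age, density, temperature and duration fixed. Guidance on dose rests on one strain background, so check it in your wells.
2. Select the lowest concentration giving maximal killing, probably near 10 mM. Confirm by plating, because the reader's detection floor can imitate a plateau.
3. Dispense matched plates at that concentration and at 110 mM (2%). Both kill equally, but the higher dose can conceal roughly thousandfold rescue, even when positive control wells look excellent.
4. Add supplements at about 1, 10 and 110 mM, since weak ones may need the most. Limit arginine to 1–10 mM because it inhibits growth. Include glucose-free wells to reveal toxicity, which alone does not disqualify a supplement.
5. Divide final by initial viable number to get S. Compare log10(S_supplement / S_control) between doses, with confidence intervals, before discarding anything.
6. Measure leftover glucose to exclude exhaustion, then label rescue confined to the lower concentration as dose-dependent.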